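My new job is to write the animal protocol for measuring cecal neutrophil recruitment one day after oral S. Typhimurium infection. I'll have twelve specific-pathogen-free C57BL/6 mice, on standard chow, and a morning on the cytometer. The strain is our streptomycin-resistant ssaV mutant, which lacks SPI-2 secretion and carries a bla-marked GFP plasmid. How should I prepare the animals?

Something has to displace the resident bacteria, and it's tempting to judge that step solely by whether the inoculum takes. But two treatments can remove similar numbers of residents and spare different ones. The host may then respond quite differently to equal loads.

Neutrophil recruitment is a host response, so good plate counts wouldn't protect me from spending twelve mice on nearly empty gates. I'd have reached for streptomycin, reasoning that SPI-1 drives early colitis. Yet with SPI-2 mutants it can leave well-colonized animals almost uninflamed at 24 hours. Ampicillin gives something like 100 times the fecal lipocalin-2. That is simply an observation, with no known trigger, and the margin may differ in our colony.

The bla marker should let my strain withstand residual ampicillin, which I'll confirm by plating. I'll specify a single gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU orally. A few mice will go first, with the actual GFP strain. I'll commit the rest if lipocalin-2 starts low, climbs well past 200 ng/g by day one, and agrees with cecal histology.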